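Calcium dyes are meant to light up when a neuron responds. To do so they must sit in the cell's main fluid, and cultured locust neurons quickly eject several common ones or pack them into internal pockets. Healthy cells then appear unresponsive. Any molecular tool can mislead like this when we know that it was supplied, but not where it ended up.

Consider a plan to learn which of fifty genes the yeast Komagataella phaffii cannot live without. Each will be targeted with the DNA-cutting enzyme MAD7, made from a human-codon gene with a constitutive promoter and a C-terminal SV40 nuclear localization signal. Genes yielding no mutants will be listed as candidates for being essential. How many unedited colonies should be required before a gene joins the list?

Like the dye, MAD7 is useful in only one place, here the nucleus. If little gets there, intact genes will be mistaken for indispensable ones, just as dim neurons are mistaken for sick ones. At 4% disruption, eight colonies miss a perfectly viable mutant about seven times in ten. The microscopist changes dyes, but the geneticist may need to change only the enzyme's targeting signal.

Although SV40 works for Cas9 in this yeast, MAD7 can do more than ten times better with the signal from the host's Set7 protein. The reason is unknown: Set7 might improve import, or instead avoid a toxic excess in the nucleus. Host-preferred codons are no dependable substitute and can stop editing altogether.

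So first test both signals on several coding sequences, targeting GUT1 and checking 40–70 colonies each for poor growth on glycerol. Measure the winner's disruption frequency, p, at other dispensable genes. Then require at least ln(0.05)/ln(1−p) colonies, using a cautious p and two guides per gene.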